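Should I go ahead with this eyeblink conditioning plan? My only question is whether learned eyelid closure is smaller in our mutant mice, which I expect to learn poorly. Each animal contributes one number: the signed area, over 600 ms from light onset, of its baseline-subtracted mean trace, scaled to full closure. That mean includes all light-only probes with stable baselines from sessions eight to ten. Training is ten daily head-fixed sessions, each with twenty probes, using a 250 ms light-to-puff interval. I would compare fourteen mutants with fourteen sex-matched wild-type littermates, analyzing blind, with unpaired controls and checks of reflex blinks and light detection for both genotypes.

By session eight, a mouse has had a week to become used to head fixation. When the light comes on, it cannot tell whether this trial is a probe, so it makes whatever response it has learned. The lid begins to close, peaks somewhere near the expected puff at 250 ms, and reopens. On a paired trial, a 600 ms window would include the reflex blink and could swamp a learning deficit. Your traces come only from probes, so there is no puff to contaminate them, and the long window also captures a mutant's response if it is merely late.

A mouse might already be squinting when the light appears, leaving less room to close, but the stable-baseline requirement and subtraction limit that problem. It might startle to the light, become sensitized by repeated puffs, see poorly or have a weak eyelid. The unpaired groups and the checks of light detection and reflex blinks address those alternatives in both genotypes. Twenty unreinforced trials a day may slow acquisition somewhat, but both groups get the same schedule from the start.

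Each trace then joins up to 59 others in the animal's mean. Trials without a response stay in, which matters for a poor learner, because keeping only detectable blinks would make it look better than it is. Signed area lets fluctuations above and below baseline cancel, so a flat, noisy trace scores near zero without the upward bias of a peak measurement. Rarer, shallower and briefer closures all reduce the area, and all count as less learned closure for the question you ask. Finally, one number per mouse keeps the comparison at the right level. Fourteen per group could miss a subtle deficit, but is reasonable for a marked one, with littermates, sex matching and blinding guarding against the obvious biases.

The measure fits your question, so go ahead as planned.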